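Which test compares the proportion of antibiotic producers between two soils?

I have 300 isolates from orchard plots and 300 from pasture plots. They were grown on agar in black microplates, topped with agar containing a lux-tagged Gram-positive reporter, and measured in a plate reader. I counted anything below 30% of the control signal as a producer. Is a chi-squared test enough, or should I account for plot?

Account for plot, but repair the counts first, because they may be wrong in both directions.

The top agar can conceal real producers. Hydrophobic antibiotics seem to spread poorly through it, leaving a bright collar of surviving reporter that the reader includes in its total. Your 30% rule also admits nonproducers that simply compete well. If the soils differ in antibiotic chemistry or in their share of fast growers, either error could create or erase a difference.

Regrow the isolates in triplicate and add 100 µL of reporter in broth, at about 5 × 10^5 CFU/mL. Incubate humidified at 30°C and measure after one and two days. Set the cutoff at blank mean + 4 × blank standard deviation, using wells without reporter, and count only isolates at or below it. Validation across reporters is limited, so include known nonproducers and a producer of a hydrophobic antibiotic.

Confirm candidates with inhibition zones or extracts in broth, then fit a logistic model with soil as a fixed effect and plot as a random effect. Report the frequency of detectable producers, since weak ones escape this screen.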